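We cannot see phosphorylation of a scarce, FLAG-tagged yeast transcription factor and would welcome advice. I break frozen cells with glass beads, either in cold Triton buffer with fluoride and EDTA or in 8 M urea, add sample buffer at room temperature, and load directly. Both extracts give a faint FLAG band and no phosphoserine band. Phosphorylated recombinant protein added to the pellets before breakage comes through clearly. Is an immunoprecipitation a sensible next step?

Calling the site unphosphorylated now would confuse a detection limit with absence. When even the total band is faint, a modified fraction could easily be invisible.

Extraction deserves suspicion when cells have been heated in SDS, which can sometimes cost the phospho signal while total protein persists. Your samples were never heated, and your spike survives preparation. Go ahead with the immunoprecipitation.

Scale up the cold Triton lysis to a few milligrams of protein, keeping phosphatase and protease inhibitors in the lysis and wash buffers. Clear the extract, incubate it with anti-FLAG resin for about two hours at 4°C, wash, and elute in a small volume with FLAG peptide. Load most of the eluate for the phospho antibody and a little for FLAG, alongside input to confirm enrichment.

Process an untagged strain and, if viable, a serine-to-alanine mutant in parallel. A real band should match the factor's position and be missing from both controls. If good enrichment still shows nothing, try growth conditions expected to activate the pathway.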